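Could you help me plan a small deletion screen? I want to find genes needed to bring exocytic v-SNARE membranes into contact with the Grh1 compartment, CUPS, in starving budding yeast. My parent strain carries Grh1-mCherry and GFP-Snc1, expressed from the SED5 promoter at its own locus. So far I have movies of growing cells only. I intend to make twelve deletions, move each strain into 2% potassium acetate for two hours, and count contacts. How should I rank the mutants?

Your parent strain carries Snc1 at low expression, and in acetate that reporter becomes diffuse in nearly every cell. Even the control would score close to zero, leaving nothing to rank. Its paralog Snc2 stays bright on a remodeled trans-Golgi network (TGN), so rebuild the parent before deleting anything.

Put one GFP on the N-terminus of Snc2, at its own locus under the SED5 promoter. In a companion strain, identify the green foci with Drs2-3xmCherry and confirm their overlap. Drs2 spans the membrane, whereas peripheral Golgi markers can detach during starvation.

Next, film GFP-Snc2 with Grh1, taking whole-cell stacks about every ten seconds, both early and late in starvation. For each mutant, score the fraction of cells with foci in each channel first, so that losing a compartment is not mistaken for losing contact. Then rank by contact frequency relative to the parent. Contacts are brief, and you should expect them in only about one cell in eight.

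These expectations rest on one strain background, so starve your old and new parents side by side first.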